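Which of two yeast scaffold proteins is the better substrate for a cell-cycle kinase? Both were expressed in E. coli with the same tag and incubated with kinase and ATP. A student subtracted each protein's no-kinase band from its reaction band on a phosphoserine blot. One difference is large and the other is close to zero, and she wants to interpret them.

Each band records phosphate acquired at any time, including inside the bacterium, whose Ser/Thr kinases may modify foreign proteins. Write the phospho-signal divided by tag signal as S = b + c(h + k), where b is background, c is antibody response, h is the fraction of sites filled by the host, and k is the fraction filled in the tube.

Subtraction leaves ck, but k cannot exceed 1 − h. An excellent substrate that arrives nearly full therefore scores almost zero.

To lift that ceiling, remove h. Treat each scaffold with lambda phosphatase until S stops declining, alongside a mock, and repurify. Then add ATP with active or inactive kinase, and blot these beside untreated, mock and stripped protein. Mock minus stripped estimates the host's contribution, while active minus inactive measures what the yeast kinase adds to vacant sites.

Host modification is sparsely documented and may affect neither scaffold, so confirm it by intact mass. Because c differs between proteins, ranking them also needs a direct measure, such as radiolabel incorporation rates on the stripped material.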